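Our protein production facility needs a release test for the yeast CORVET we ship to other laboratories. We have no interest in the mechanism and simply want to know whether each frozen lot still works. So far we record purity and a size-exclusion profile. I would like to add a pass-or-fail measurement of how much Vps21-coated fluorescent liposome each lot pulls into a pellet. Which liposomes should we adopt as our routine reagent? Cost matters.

The usual first choice would be cheap PC/PE or a standard vacuole mimic, but either could make you reject good lots. CORVET needs around 10 mol% PI3P, against the customary 1–2, and dilinoleoyl PC/PE is inadequate even with that amount.

Specify the full mixture, with PI3P displacing PC. Per 100 moles, combine 10 of long-chain PI3P, 18 of soy PI, 8 of ergosterol, 1 each of diacylglycerol and fluorescent PE, and dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2. The formulation is not widely validated, so qualify it with fresh CORVET before setting pass limits.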